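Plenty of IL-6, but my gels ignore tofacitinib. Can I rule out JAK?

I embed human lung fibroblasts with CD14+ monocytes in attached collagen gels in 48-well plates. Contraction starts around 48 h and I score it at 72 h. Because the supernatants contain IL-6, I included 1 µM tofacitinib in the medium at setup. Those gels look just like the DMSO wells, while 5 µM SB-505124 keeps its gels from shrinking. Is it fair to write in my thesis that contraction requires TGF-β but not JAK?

Not yet. You could see exactly this even if JAK is required. In these co-cultures, tofacitinib given at setup can miss an almost complete block that appears when you wait until 24 h. SB-505124 works at setup but not a day later, so its success doesn't validate your schedule.

Repeat with triplicates from each donor receiving vehicle, tofacitinib at 0 h, or tofacitinib only at 24 h. That last group is your main test. Pipette 10 µL of 100 µM drug into each 1 mL of gel plus medium, without a medium change, and match DMSO at both times. Keep your SB-505124 control, add fibroblast-only wells, and make sure nothing has contracted before the late dose. Compare percent area lost at 72 h with vehicle using paired donor means.

Don't just redose from the start. Nobody has established whether the drug fades or early exposure changes the cells, although an additional twice-dosed group would help you tell.

The 24 h choice rests on little evidence. If it also fails, check phospho-STAT3 suppression in spare gels and try other times before writing that sentence.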